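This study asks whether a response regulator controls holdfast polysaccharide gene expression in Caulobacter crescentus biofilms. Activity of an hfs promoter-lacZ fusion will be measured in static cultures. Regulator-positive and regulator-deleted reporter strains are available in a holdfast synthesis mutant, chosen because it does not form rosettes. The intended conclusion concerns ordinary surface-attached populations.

**Primary comparison.** We will construct the corresponding holdfast-producing pair and base our conclusion on it. The existing pair is insufficient because a biosynthetic block can alter a promoter's response to a regulator, even when both strains share the block. Precedent is limited, so we assume no size or direction.

**Measurement.** All four genotypes will be grown statically in each batch. Attached and suspended cells will be pooled and homogenized, and aliquots checked for agreement. Persistent aggregation will trigger thorough lysis and protein normalization for all samples.

**Statistics.** For each background, we will report the mutant-to-parent ratio and the absolute difference. We will fit log(activity) = regulator + background + regulator × background, using the last term to test for unequal fold changes.

**Decision rules.** Closely agreeing estimates will permit use of the holdfast-deficient pair under these conditions. An effect confined to that pair will prompt strain reconstruction and, if reproduced, be described as background dependent. It will not count as regulation in normal biofilms. Little effect in producing cells will lead us to examine other adhesion components with deletions and reporters.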